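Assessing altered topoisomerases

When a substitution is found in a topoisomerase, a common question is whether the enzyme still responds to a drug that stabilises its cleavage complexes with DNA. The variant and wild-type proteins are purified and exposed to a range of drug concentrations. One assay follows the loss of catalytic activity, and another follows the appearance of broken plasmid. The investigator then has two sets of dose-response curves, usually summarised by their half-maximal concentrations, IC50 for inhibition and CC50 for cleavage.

Compare the baseline-subtracted cleavage plateaus before calling any variant sensitive. A resistant enzyme may reach half of a very small maximum at a low dose, and the drug may still inhibit its catalysis normally. Both midpoints then look reassuring even though little DNA is broken.

Use matched enzyme and DNA concentrations, check drug-free activity, and increase the dose until cleavage saturates. Measure nicked plasmid for single-stranded breaks or linear plasmid for double-stranded breaks, always as a percentage of input DNA. Fit cleavage = baseline + A × c^h / (CC50^h + c^h), with drug concentration c, Hill slope h, and each enzyme's own drug-free baseline. Report the net maximum, A, as a variant-to-wild-type ratio with replicate uncertainty. CC50 is unreliable when A is small.

Sensitivity requires that both height and potency be preserved. A markedly lower height or higher CC50 supports resistance, while modest height losses are partial responses. Evidence is limited and no cutoff is validated, so confirm the call in otherwise identical cells, allowing for masking by a second sensitive target.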